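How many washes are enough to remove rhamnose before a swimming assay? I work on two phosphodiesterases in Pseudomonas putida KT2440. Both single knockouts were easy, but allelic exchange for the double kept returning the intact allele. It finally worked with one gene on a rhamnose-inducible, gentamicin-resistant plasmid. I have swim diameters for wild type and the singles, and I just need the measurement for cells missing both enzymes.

Washing will not stop basal expression, and leftover enzyme could pull your swim diameter toward the single mutant's. Gentamicin and plasmid burden can alter it too. You may be able to drop the plasmid entirely, since an exchange that keeps reverting does not establish lethality.

Save a stock, then grow several lines in LB without gentamicin or rhamnose, transferring 1:1,000 daily for several days. Include wild type carrying the plasmid. Replica plate colonies from each transfer and take the earliest that fail on gentamicin. Verify the deletions and plasmid loss by PCR, including primers within the supplied gene.

Send the original parent and the strains from before and after curing for genome sequencing. For any additional damaged gene, express an intact copy in the cured mutant. Worse growth suggests a suppressor. Disrupt it in the parent as well, to see whether it explains the swimming.

Then run swim plates and growth curves with everything plasmid-free and no additives. There is little evidence on how often this works. If only the control loses the plasmid, or cured cells are very sick or suppressor-dependent, return to your washout, measure the remaining enzyme and call it depletion.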